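At a glance, I would have taken a plausible repeat total from standard genome software as complete. But its searches look for dispersed elements and short repeating units. In large genomes assembled from long reads, long tandem arrays can slip past both, and nothing in the output announces the omission.

My reading on gene traps had a similar twist. These join a host gene's RNA to a fluorescent reporter. Splicing at a hidden site can remove the stretch that primers target, so cells glow while the transcript goes undetected. Both searches define their quarry by something that only some versions possess.

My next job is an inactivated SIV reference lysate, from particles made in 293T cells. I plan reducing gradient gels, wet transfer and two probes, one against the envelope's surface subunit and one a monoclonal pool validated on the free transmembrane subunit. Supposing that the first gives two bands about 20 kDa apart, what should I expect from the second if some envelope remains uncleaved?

My pool has credentials for only one version of its target, and another version may not display what it binds. The free subunit is like the dispersed repeats or the expected transcript, and the precursor could be what slips past. In HIV-1, an anti-gp41 cocktail can stain free gp41 strongly yet miss gp160 running near 140 kDa. Unlike the splicing case, no sequence has been removed from the missed form, and the cause is unknown. For SIV I can only suspect that I might see the free subunit alone, and so overestimate cleavage.

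I'll keep the upper band as candidate precursor even if it is blank. I need an antibody to the membrane-proximal external region that matches this SIV, since I can't assume that HIV-1's 2F5 binds. I'll include Env-free material, and trust a negative only if a comparable amount of known precursor stains. I'll also digest completely with PNGase F and probe for the surface subunit. Glycoforms should merge, while precursor should remain larger, at a mass I'll calculate for this strain.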